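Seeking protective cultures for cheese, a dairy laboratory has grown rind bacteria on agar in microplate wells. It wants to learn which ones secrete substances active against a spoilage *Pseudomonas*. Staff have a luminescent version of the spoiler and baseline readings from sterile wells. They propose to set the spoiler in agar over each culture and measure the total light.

Write the reading as B + fS, where B is background, S is uninhibited light and f is the fraction remaining. If S = 10,000B, a rim retaining 1% gives about 100B, hiding a producer. Agar can shelter such rims from poorly diffusing compounds, so deliver the spoiler in broth.

Competition also lowers f, though seldom to zero. Therefore, read at 24–48 hours and require background: light ≤ blank mean + 4 blank standard deviations.

This pairing is unvalidated, so try known producers and nonproducers first. Confirm hits separately, because strong acidification also extinguishes light.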